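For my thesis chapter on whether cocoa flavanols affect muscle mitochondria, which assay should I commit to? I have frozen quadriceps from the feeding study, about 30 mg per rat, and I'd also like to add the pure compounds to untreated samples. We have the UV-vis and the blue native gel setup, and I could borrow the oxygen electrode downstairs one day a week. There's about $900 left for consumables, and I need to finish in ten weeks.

Commit to spectrophotometric enzyme assays on the UV-vis, measuring citrate synthase and complexes I, II and IV. They work on frozen muscle, fit within 30 mg, and serve both the feeding study and the pure compounds. Freezing destroys coupled respiration, so the electrode can't tell you about ATP-linked function in these samples.

I'd follow the Spinazzi protocol (Nature Protocols, 2012). Homogenize about 20 mg in roughly 20 volumes of cold sucrose buffer with a glass grinder, spin at 600 g for ten minutes, and store single-use aliquots of supernatant at -80 °C. Don't isolate mitochondria, as you'd lose too much. Expect to use about 5 to 40 µg protein per cuvette depending on the enzyme, and check linearity on spare tissue first. Use rotenone, malonate and cyanide controls for I, II and IV respectively. Report activity per mg protein and per citrate synthase, which helps separate more mitochondria from more active ones.

Sample the same part of the quadriceps where you can, because red and white regions differ by more than your likely treatment effect. Run blind, mix groups within each day, and include a pooled reference homogenate every time.

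For direct additions, try epicatechin and catechin at 0.1, 1, 10 and 50 µM on homogenates from four to six control rats. The low doses are the ones relevant to diet, and mostly conjugates circulate in vivo. Flavanols can reduce cytochrome c and DCPIP themselves, so run blanks without tissue at every dose. Plot the rates with and without inhibitor beside their difference, since a drop that comes only from a rising background doesn't establish inhibition.

Allow two weeks for setup, three for the feeding study, two for additions and three for repeats and writing. Your $900 should be workable if the lab has the basic reagents, but price the ubiquinone and cytochrome c first. Keep the remaining 10 mg for blue native gels, which are worthwhile if an activity changes and you want to know whether the amount of complex did too. Borrow the electrode only if flavanol interference spoils an assay, most likely complex IV.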